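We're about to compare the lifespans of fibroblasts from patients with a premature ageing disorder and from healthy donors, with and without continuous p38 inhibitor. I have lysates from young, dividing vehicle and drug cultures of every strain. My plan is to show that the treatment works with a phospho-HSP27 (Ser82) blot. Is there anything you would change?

I would probe total MK2, the direct substrate of p38, in every pair. Separate the 45–50 kDa region clearly. Inhibition is confirmed when vehicle gives a doublet and the drug removes its upper, activated band, leaving the lower.

Other kinases also phosphorylate HSP27, and in Rothmund–Thomson fibroblasts the signal can survive p38 blockade even when it declines in healthy cells. Evidence is limited and may not extend to your disorder, so trust phospho-HSP27 only where it matches MK2 under your dosing. Its persistence alone never justifies more drug.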